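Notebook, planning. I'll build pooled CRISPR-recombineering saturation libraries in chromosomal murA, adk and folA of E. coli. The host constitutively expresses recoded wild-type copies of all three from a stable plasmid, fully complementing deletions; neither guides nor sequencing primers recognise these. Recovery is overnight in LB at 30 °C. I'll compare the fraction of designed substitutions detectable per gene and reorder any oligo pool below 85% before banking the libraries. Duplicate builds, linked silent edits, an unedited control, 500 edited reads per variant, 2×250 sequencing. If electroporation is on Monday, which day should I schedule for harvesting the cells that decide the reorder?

The harvest has to tell me whether the oligo pools delivered the designed substitutions, so the timing depends on what else could make a variant disappear or falsely appear. My first concern is that murA, adk and folA are all essential. Ordinarily, inactivating substitutions would drop out during recovery, and I could end up reordering a good pool because its gene tolerates little change. Here, though, the plasmid fully complements deletions, is expressed constitutively and escapes the guides. A cell with a dead chromosomal allele should grow like its neighbours, so I gain little by sampling within hours.

Could some mutant proteins interfere despite that cover? All three enzymes work as monomers, which leaves little scope for poisoning the wild-type copy through mixed complexes. An occasional misfolded variant might slow growth, but at native expression and 30 °C I can't see that removing anything like 15% of a library in one night.

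Sampling early would actually make the count harder to interpret. Cutting, recombination and segregation of edited chromosomes take time, and soon after the pulse there will still be leftover donor and DNA from dying cells. Overnight growth lets viable edited cells dominate that background. Unedited escapers will grow too, but my depth is specified in edited reads, so they cost sequencing capacity without reducing coverage. Further passages would only add drift.

That leaves miscalling at the 85% line. The primers ignore the plasmid copies, the linked silent edits distinguish designed changes from sequencing errors, and the unedited control shows the background. At 500 edited reads per variant, even substitutions tenfold underrepresented should be seen, while the duplicate builds will help separate a poor electroporation from a poor pool.

I'll harvest on Tuesday morning, at the end of the overnight recovery, and make the reorder decision from those cells. I'm confident that this sample will fairly represent the libraries I intend to bank, and the plan needs no extra time point.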